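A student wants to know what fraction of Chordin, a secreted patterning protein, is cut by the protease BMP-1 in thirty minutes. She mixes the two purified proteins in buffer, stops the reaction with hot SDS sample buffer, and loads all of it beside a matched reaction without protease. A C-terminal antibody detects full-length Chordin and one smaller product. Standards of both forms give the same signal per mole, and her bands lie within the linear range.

Suppose U molecules remain intact and C have been cut, each leaving one C-terminal product. A band's intensity is the amount present multiplied by its recovery, r, and its signal per molecule, d:

Fragment signal F = C × r₁ × d₁.

Full-length signal L = U × r₂ × d₂.

Therefore F/(F + L) equals the cleaved fraction, C/(C + U), when r₁d₁ = r₂d₂.

This condition can fail in cleared tissue lysates. If a fragment sediments with matrix, r₁ approaches zero and its band disappears however large C is. That is one possible explanation for missing Slit C-terminal bands in fly embryos. The evidence conflicts for unknown reasons, with a band near 80 kDa without collagenase or near 40 kDa after it. Anyone using such lysates should check both sizes and the N-terminal fragment, then the medium, pellet and collagenase release.

The student's reaction has no matrix, and nothing is discarded, so r₁ = r₂. Her standards establish that d₁ = d₂. She can subtract background and report F/(F + L) as usual, with no extra extraction.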